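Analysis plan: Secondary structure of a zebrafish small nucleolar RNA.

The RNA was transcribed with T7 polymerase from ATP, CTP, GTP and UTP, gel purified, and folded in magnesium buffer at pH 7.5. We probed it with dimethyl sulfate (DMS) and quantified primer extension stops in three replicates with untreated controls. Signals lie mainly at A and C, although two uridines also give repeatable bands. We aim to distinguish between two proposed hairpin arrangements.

A hasty report might label the two U bands as pseudouridines and call for modification mapping. That possibility arises with RNA made in cells, where pseudouridine may react with DMS more readily than uridine. Even there, findings are sparse and inconsistent, and candidates need checking with the carbodiimide CMCT. Our RNA was transcribed from four standard nucleotides and never met a modifying enzyme, so the ordinary analysis applies and CMCT mapping is unnecessary.

We will correct for lane loading, subtract untreated intensities, and leave positions with strong natural stops unassigned. After normalizing the A and C values and checking replicate agreement, we will supply their averages as folding restraints. G and U will be entered as missing in that input only.

The full profile will show both U bands, described as ordinary uridines whose reactivity may reflect their local environment. We will favor the hairpin arrangement that better places reactive A and C residues outside helix interiors, without treating silence as proof of pairing. If both fit equally well, we will report the choice as unresolved.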